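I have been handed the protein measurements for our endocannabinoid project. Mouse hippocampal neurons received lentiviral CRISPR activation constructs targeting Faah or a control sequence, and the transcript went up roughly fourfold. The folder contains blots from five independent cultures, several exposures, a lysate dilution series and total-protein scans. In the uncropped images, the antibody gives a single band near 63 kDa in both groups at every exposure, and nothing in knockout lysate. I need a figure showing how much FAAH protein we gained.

My first thought is of CB1, since the setup is so similar. When Cnr1 is activated in mouse neurons and the blot is probed with the Immunogenes antibody, the weak ~45 kDa band can climb two- to fivefold while the heavy ~33 kDa band stays put. Anyone who boxes the heavy band, or both together, may miss real upregulation. Vanishing in a knockout does not mean that a band will grow with extra transcription. Findings differ between labs, so that pattern needs checking on one's own membranes.

That problem requires at least two bands that can behave differently. My uncropped images show just one, and neither activation nor longer exposure brings out another. I can quantify this in the standard way.

I will work in this order:

1. I will plot signal against load for the dilution series and pick an exposure at which the weakest control and the brightest activated sample both fall in the linear range. Saturation would shrink the apparent increase.
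2. I will draw identical boxes around the 63 kDa band and subtract the nearby background from each.
3. I will correct for loading by dividing each signal by the total protein in its lane.
4. I will average the corrected control values on each membrane and divide every corrected value on that membrane by this average.
5. I will plot all five cultures with the mean and confidence interval, averaging any repeated lanes from the same lysate first.

Afterward I will see whether the protein agrees with the transcript in direction. It need not rise fourfold, because translation and turnover also set its abundance. An enzyme activity assay would be a sensible independent confirmation.

The figure will show one fold change per culture for the 63 kDa band, with a full-length blot beside it.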